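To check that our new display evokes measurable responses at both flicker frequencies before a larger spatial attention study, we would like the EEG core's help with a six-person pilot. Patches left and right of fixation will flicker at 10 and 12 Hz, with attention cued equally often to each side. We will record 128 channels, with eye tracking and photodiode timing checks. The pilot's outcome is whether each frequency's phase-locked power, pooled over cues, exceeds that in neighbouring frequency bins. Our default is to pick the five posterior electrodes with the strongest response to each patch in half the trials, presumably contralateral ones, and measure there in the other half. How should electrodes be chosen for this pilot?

What we get at each electrode is the power left at 10 or 12 Hz after averaging trials aligned to the flicker. Picking the largest values would inflate that, but you measure in separate trials, so lucky noise won't carry over. Pooling balanced cues is fine too, since you only need to detect a response, and the eye tracker and photodiode cover fixation and timing.

Could we miss a real response? Cortical folding varies, so someone's maximum may be on the midline or even ipsilateral. Your rule handles that, because it searches posterior sites by strength and contralateral is only your expectation. Sites can also differ in phase, so averaging five waveforms could cancel a good signal. Averaging their powers avoids that.

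Could we see a peak without a response? Both frequencies sit in the alpha band. Spontaneous alpha isn't phase-locked, so its power falls roughly with the number of trials averaged, but so does the noise in neighbouring bins. A broad alpha hump would raise closely spaced bins about equally, whereas a sharp one near 10 Hz could leave a modest excess in both halves. We don't know these six people's spectra yet, so that remains possible. It is easy to tell apart in the same data, though. Inverting a random half of the trials before averaging cancels the driven response and leaves the alpha contribution about the same.

Would a fixed cluster do better? It would face the same alpha and could miss individual maxima, so I see no gain.

I'd keep your default, choosing five posterior electrodes per person and patch in one half and measuring in the other. Compute phase-locked power at each electrode before averaging the five, and check that the held-out excess over neighbouring bins beats what repeated random inversions give.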